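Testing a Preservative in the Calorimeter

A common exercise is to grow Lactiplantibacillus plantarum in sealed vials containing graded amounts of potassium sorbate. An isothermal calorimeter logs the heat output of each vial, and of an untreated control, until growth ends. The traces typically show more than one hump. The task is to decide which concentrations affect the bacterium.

Early growth rates can miss inhibition, because later phases may be more sensitive and changes in maximal rate and nutrient affinity can cancel. Plot heat flow P against cumulative heat H. Without resetting H, fit each hump separately, omitting transitions and tails, to P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is the extrapolated heat at nutrient exhaustion. In every phase, compare both the maximal rate r0 and the half-saturation constant Hf with the control. A larger Hf means lower apparent affinity. A reproducible shift in either parameter is an effect, even when early growth looks normal.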